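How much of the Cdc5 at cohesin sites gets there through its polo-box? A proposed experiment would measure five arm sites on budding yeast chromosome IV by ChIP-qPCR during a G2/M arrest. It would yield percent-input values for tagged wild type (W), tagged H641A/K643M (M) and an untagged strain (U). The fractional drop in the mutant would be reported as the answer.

Let docking supply a fraction d of specific signal, and let the mutant retain a fraction r of docking. Then (M − U)/(W − U) = 1 − d + dr, so the drop equals d(1 − r). It measures d only when r approaches zero.

H641A/K643M leaves roughly 50–70% of the signal although d is nearly one. W517F/V518A/L530A leaves almost none, most plausibly by removing further cleft contacts. Finding less soluble protein would move me toward instability as the explanation.

Estimate d with that triple mutant, and confirm using intact Cdc5 with Scc1-S183A/S194A/S195A/S219A/S220A.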